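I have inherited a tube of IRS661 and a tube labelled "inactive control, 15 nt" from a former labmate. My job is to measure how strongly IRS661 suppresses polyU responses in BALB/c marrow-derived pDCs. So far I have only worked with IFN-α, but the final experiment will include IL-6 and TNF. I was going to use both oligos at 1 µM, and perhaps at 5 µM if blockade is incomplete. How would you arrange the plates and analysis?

Set the 15-mer aside. At 1 µM, the conventional control of that length can trigger IL-6 and IFN-α release from mouse pDCs on its own and amplify the IL-6 response to polyU. Dividing by that inflated response overstates inhibition. Someone watching only polyU-driven IFN-α could easily miss this, because it changes very little.

First, obtain a scramble of IRS661 with the same 20 bases and a full phosphorothioate backbone. Break up the inhibitory motif at the 5′ end without introducing CpGs or stretches of guanines. Buy two candidates unless you can find one that has already been tested.

Second, match its concentration to IRS661, beginning at 1 µM. Moving to 5 µM requires fresh validation, since the backbone itself may suppress TLR7 responses at that dose and make the antagonist look weaker.

Third, divide the plate into blocks for medium, transfection reagent alone and complexed polyU. Put vehicle, scramble and IRS661 in every block. The first two blocks tell you whether an oligo is a stimulus in its own right.

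Fourth, assay all three cytokines in all blocks. Passing on one says little about the others.

Fifth, judge the scramble over independent cultures. It must give baseline readings without polyU and a ratio to vehicle close to one with polyU. The uncertainty in that ratio should be far below the effect you are seeking. Discard a stimulatory candidate, and reduce the dose of both oligos if the candidate inhibits.

Finally, subtract the unstimulated vehicle reading from each response and compute 1 − (IRS661 response / vehicle response). Compute it again against the scramble. A mismatch means that your answer depends on the control.

This warning rests on one laboratory's work, and no scramble can be assumed inert in your strain. Spare wells containing the old 15-mer will let you check its behavior yourself.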